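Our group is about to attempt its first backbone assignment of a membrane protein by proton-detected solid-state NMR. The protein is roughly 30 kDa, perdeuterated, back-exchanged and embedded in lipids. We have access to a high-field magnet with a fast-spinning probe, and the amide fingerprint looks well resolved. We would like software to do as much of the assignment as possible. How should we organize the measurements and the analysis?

The decision that matters most is to reserve time for eight experiments, namely the usual six and one complete linking pair. The six alone associate carbons only through a shared amide peak. At 30 kDa, amides overlap and many carbons look alike, so software may assign just a quarter of the residues even in an excellent sample. One pair can roughly double that, whereas further spectra tend to contribute little.

1. Put (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH on the schedule, with a slot for the pair.

2. Begin with (H)CANH, and use short acquisitions of the longer experiments to judge how much time each needs.

3. If there is enough signal, fill the slot with 4D (H)COCANH and (H)(CO)CACONH, possibly sampled nonuniformly. They tie each amide to its own CO/CA combination and to that of the preceding residue.

4. Otherwise, fill it with 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which show the preceding and following nitrogen for each amide.

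5. Enter all the experiments in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, with ten runs, a population of 50 and 15,000 iterations.

6. Accept shifts with at least 80% agreement among runs. Score only stretches of two or more residues, each having at least two assigned backbone atoms.

7. Repeat the calculation with some peak lists withheld. When the last additions barely raise coverage, continue manually.

8. Verify each automated stretch in the spectra, ideally the 4Ds, since confidence does not prove correctness.

The expected gains rest on narrow experience with well-ordered material, so let step 7 tell you what holds for your sample. Neither pair is known to be better per hour, and I would not drop a standard spectrum to make room. Residues silenced by motion or incomplete back-exchange will remain missing.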